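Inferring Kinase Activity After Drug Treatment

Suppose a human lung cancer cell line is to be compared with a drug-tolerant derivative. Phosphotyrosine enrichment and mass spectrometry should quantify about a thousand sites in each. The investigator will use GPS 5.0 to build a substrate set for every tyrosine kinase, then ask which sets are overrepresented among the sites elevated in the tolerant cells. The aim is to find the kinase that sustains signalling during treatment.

The substrate sets that GPS 5.0 predicts for human tyrosine kinases become more alike as the false-positive rate is lowered from 15% to 4%. Sites that distinguish kinases are lost proportionally faster than sites they have in common. The resemblance extends beyond close relatives, connecting CSF1R, JAK1 and PTK2, for example. An investigator who selects 4% and reports the top hit may therefore name one enzyme for a signal common to several.

The enrichment should be calculated twice, with sets built at 15% and at 4%, keeping the elevated sites and the background unchanged. The 15% sets are more distinct, but they contain more false positives and have not been shown to identify the responsible kinase more accurately. Both rankings belong in the report.

Next, extract the elevated sites supporting each leading kinase and compare the lists. If a kinase owes its rank to sites also assigned to others, carry that entire group forward as candidates for sustaining the tolerant cells.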